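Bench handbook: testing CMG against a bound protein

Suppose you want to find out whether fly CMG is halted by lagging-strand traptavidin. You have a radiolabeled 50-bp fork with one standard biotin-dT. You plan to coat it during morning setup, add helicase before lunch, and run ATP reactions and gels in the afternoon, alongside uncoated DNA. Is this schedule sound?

Reorder it. Traptavidin present during loading can halve unwinding, which resembles a translocation block.

1. Incubate bare fork with CMG and ATPγS for two hours at 37°C, so that loading is unhindered.
2. Add saturating traptavidin, which now cannot disturb loading.
3. Start with ATP and excess biotin, which prevents later binding.
4. Check that the bound fraction matches a biotin-free reaction, showing that binding preceded unwinding.
5. Challenge helicase-free duplex with biotin, because spontaneous release mimics bypass. Ordinary streptavidin comes off this attachment, so use a PEG4 spacer if you substitute it.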